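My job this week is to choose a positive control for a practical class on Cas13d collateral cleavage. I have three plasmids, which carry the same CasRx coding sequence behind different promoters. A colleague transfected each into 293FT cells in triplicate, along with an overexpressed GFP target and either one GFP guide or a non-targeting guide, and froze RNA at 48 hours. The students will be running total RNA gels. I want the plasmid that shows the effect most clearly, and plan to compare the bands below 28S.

Is there any reason to distrust those bands here? They mislead when different orthologs are compared, probably because the enzymes favor different substrates. DjCas13d, for instance, can leave rRNA whole while upsetting hundreds of genes. For that sort of choice I would measure loss of an untargeted reporter. But all three of my plasmids make the same CasRx protein, activated by the same guide and target. Substrate preference cannot differ between them, and CasRx is known to produce these fragments. The gel suits the job, so I'll go ahead.

First I'll thaw the RNA on ice and measure its concentration. I'll load equal amounts on a denaturing gel with a ladder, placing each targeting sample beside its non-targeting partner. I should use the class's own gel system and stain, since the bands need to be visible on that equipment.

Next I'll photograph the gel without saturating it and inspect the controls. They should have sharp 28S and 18S bands. Smearing in both members of a pair would suggest poor handling, and I'd replace those samples. What I want is two distinct fragments beneath 28S that depend on the GFP guide. I'll look at them directly, because an overall integrity number can stay normal when they are present.

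Then I'll subtract local background and divide the fragment intensity by the sum of the fragments and intact 28S in each lane. After subtracting the corresponding value for the non-targeting control, I'll compare the plasmids against the spread of their triplicates. A quick RT-qPCR for GFP will confirm that knockdown occurred, particularly in any sample with faint fragments.

Finally, I'll take the plasmid with the strongest reproducible pair of bands. If two are indistinguishable, either will do. I'll record the DNA amounts and harvest time so that the class can repeat the conditions, and save some RNA as a reference lane.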